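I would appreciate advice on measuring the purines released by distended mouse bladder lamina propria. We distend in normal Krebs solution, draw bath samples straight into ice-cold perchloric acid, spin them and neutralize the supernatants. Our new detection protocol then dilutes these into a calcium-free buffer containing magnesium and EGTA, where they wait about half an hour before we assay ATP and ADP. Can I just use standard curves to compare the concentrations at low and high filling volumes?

The detail that matters is that your samples go into perchloric acid before they meet the new buffer. The acid inactivates the released enzymes, and the spin removes precipitated protein.

Magnesium with EGTA is a concern when nucleotidases from this tissue are still active. It can then hasten ATP hydrolysis while stopping ADP hydrolysis, so ADP builds up in a way you would not predict from NTPDase1, the most prominent enzyme. Results across labs are mixed, so if you ever put active enzymes in that buffer, check with separate ATP and ADP reactions. Your tissue sees only normal Krebs solution, and your extracts have no working nucleotidases, so ordinary standard curves are appropriate.

1. Sample at the same time after each filling, record the bath volume, and transfer immediately into the cold acid.
2. Keep the tubes on ice, then spin and neutralize promptly, because ATP slowly hydrolyzes in strong acid. Confirm that the final pH suits your assay.
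3. Prepare ATP and ADP standards in Krebs solution, spanning the expected concentrations. Take them and a Krebs blank through the same extraction, dilution and wait. This accounts for the effect of salts on the signal.
4. Add a known amount of each nucleotide to portions of a few acidified samples as your routine recovery check. Calculate percent recovery as 100 × (spiked result − unspiked result) / concentration added.
5. Assay in duplicate, subtract the blank, and read concentrations from the curves. Dilute and repeat anything above the top standard, correcting for that extra dilution.
6. Multiply concentration by bath volume and divide by tissue weight if you want amounts per milligram.
7. Compare low and high filling volumes with the animal as the replicate, using a paired analysis if each preparation received both.

You can interpret the results as the ATP and ADP present in the bath at the moment of sampling.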